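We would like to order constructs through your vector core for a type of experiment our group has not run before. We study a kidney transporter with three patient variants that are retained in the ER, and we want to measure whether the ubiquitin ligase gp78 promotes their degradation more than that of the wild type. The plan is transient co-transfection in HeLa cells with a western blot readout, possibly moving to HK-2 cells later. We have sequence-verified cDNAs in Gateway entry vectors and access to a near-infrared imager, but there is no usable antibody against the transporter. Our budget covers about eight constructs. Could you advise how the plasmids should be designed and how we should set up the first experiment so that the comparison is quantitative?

I would put the tagged transporter and an internal reference on one transcript, so that their ratio corrects for transfection differences. Order these eight constructs:

1. Four should carry wild type or a variant, tagged with 3xHA on a cytosolic terminus clear of targeting motifs and followed by IRES-GFP. Request a Gateway destination vector with a moderate promoter such as PGK or SFFV U3, ideally lentiviral for HK-2. A CMV-driven substrate can look stable, probably by saturating endogenous degradation factors that extra ligase can't replace. C-terminal tagging requires entry clones without stop codons.
2. Two should carry FLAG-tagged gp78, one active and one RING-inactive. CMV is fine here.
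3. One should be the matching empty vector.
4. One should carry CD3-delta, a known gp78 substrate, in the reporter backbone.

In 12-well plates, first titrate the reporter from 25 to 250 ng and keep the lowest reliably quantifiable amount. Then try 0, 50, 150 or 450 ng ligase, always topping up to 1 µg with empty vector. Pilot wild type and one variant, then compare all four at a nonsaturating dose in three independent experiments. If percentage loss grows with less reporter, work where it levels off, and recheck in HK-2.

Harvest at 24 hours in SDS-containing buffer with nuclease and warm to 37°C, since boiling aggregates transporters. Image HA and GFP in separate channels within the linear range. Compare each variant's fold change in HA/GFP, active versus inactive gp78, with wild type's. Check against empty vector too, because inactive gp78 can act dominantly.

Confirm degradation by cycloheximide chase and MG132 rescue. If overexpression does little, try gp78 siRNA, as endogenous ligase may already suffice.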